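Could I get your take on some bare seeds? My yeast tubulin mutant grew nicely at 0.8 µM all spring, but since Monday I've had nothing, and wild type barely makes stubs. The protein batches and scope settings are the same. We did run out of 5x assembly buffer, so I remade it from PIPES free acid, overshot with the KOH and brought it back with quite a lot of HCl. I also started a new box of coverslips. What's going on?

It's very likely the buffer. Overshooting with KOH and coming back with HCl makes KCl, so the pH reads correctly but the ionic strength is higher. An extra 250 mM in the stock, for example, leaves 50 mM in the assay. Added salt can raise the concentration needed for growth, and at 0.8 µM you have little margin. That would explain why wild type suffers too.

Remake it from the free acid, adding KOH slowly. PIPES stays cloudy until a good deal of base has gone in, so let it stir, and switch to dropwise additions around pH 6.5. Take it to your usual pH at room temperature, and start again if you overshoot substantially. Check the magnesium and EGTA amounts as you go, and use a fresh GTP aliquot.

The coverslips are less likely, although a poorly passivated surface can soak up much of your tubulin at this concentration. To tell the two apart, run wild type in the suspect and remade buffers side by side on the new coverslips. If only the remade buffer gives growth, discard the other and carry on. If both fail, borrow coverslips from a working batch and use fresh blocking solution.

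I wouldn't compensate with more tubulin, since the results wouldn't be comparable with your spring data.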